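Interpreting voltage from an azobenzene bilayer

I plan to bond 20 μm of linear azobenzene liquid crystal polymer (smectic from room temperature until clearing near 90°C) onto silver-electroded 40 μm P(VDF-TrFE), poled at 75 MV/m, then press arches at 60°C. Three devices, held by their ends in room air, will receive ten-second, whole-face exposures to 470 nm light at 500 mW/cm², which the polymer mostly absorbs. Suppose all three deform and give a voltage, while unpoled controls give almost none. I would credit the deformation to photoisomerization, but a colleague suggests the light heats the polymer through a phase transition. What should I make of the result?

Let's follow an azobenzene unit when the light comes on. It cycles between trans and cis, but nearly all the energy it absorbs becomes heat. Our 60 μm stack stores roughly 0.012 J/cm² per degree, so absorbing most of 500 mW/cm² initially warms it by about 30–40°C per second.

Can that heat escape? The end clamps remove little. Allowing roughly 3–5 mW/cm² per degree for convection and radiation from both faces, we get a plateau around 80–150°C above ambient. We need only about 70°C, so our molecule probably loses its smectic surroundings within several seconds. Clearing, thermal expansion and relaxation of an arch pressed at 60°C can all deform the device.

Does the unpoled control help? Poling confers pyroelectricity as well as piezoelectricity, so that control loses both signals. Heating alone can give our voltage, and may even partly depole the film.

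We therefore can't credit the result to photoisomerization, although it may contribute early. Your colleague is probably right, and the voltage probably includes a substantial pyroelectric component. We should record temperature, shape and voltage together on fresh devices, reduce the light to a few mW/cm², and compare a poled device carrying a non-isomerizing absorber with matched heating.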